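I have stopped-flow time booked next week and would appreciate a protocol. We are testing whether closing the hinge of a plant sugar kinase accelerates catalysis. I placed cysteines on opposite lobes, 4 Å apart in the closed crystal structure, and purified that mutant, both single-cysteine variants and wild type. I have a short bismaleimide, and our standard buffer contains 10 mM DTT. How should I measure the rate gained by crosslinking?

Your most important job is obtaining a control that is really unlocked. Cysteines this close can form a disulfide unaided, and your standard buffer may not reopen it. Simply omitting crosslinker could leave you comparing two closed enzymes.

1. Assume the untreated double mutant will be as fast as the locked form. Choose enzyme concentrations and acquisition times that would capture that rate.

2. Make the locked reference. Reduce the mutant thoroughly, remove the reductant, and add bismaleimide immediately, since it reacts with free thiols and cannot bridge an oxidized pair.

3. Assay untreated mutant, crosslinked mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. The chemical bridge withstands DTT. If only the untreated mutant slows, suspect a disulfide. If everything slows, DTT is inhibiting the enzyme or the detection system.

4. Plot the untreated rate divided by the crosslinked rate. Select the lowest concentration and shortest incubation that bring this ratio to a low plateau. An untested starting point is 100 mM DTT at pH 8 for 30–60 minutes at room temperature.

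5. Put the selected concentration in both syringes for both samples, because dilution during mixing or earlier desalting may allow reoxidation. If your assay cannot tolerate it, use a single-cysteine variant as the baseline. Alternatively, cap the reduced cysteines, using that variant to test whether capping harms catalysis.

6. Confirm the redox state in the final reaction buffer. Quench with acid, alkylate under denaturing conditions, and analyze by mass spectrometry or on a nonreducing gel beside oxidized and reduced standards.

Report the crosslinked rate divided by this verified baseline. You may need more than 50 mM DTT, but that hint comes from a single helicase in an assay normally run hot, with the disulfide largely inferred. Rely on your own curve.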